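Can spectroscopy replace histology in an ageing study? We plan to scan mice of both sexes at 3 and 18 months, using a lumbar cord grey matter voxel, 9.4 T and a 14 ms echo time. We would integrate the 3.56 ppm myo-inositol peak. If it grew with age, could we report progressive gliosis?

Best answer: You are treating one peak as one substance. Whenever different things share the property being measured, they merge, and the expected one gets all the credit. A bacteriophage stock can pass as pure because two phages have similar density and shape, until sequencing finds both genomes.

Your integration window similarly holds myo-inositol and glycine. They lie about 15 Hz apart at your field, while cord linewidths are around 23 Hz. In mouse lumbar grey matter, glycine appears to be the main contributor, so you would overestimate myo-inositol. In autoimmune encephalomyelitis, glycine is also the likelier explanation for an increase. That needn't hold for ageing, but your integral couldn't say which had changed, or demonstrate gliosis.

Replace integration with a sequence-matched fit containing both compounds from the beginning. Extend it to 4.2 ppm, and look for a matching rise in myo-inositol's 4.06 ppm resonance. Report how many mice at each age meet a 15% Cramér-Rao limit, since myo-inositol may be too uncertain to compare. Keep the histology, and stain for astrocytes and microglia.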